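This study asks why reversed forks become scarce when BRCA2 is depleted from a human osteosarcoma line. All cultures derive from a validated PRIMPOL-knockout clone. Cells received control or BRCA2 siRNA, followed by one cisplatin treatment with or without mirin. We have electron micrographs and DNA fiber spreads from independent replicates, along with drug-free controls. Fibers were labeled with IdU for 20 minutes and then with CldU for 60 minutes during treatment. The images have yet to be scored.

Mirin rescue becomes ambiguous when PRIMPOL repriming competes with reversal, as it can after a genotoxic pre-dose, because mirin may then shift forks between the two pathways. These cells have no PRIMPOL. We will therefore use mirin in the usual way, as a test of MRE11-dependent degradation.

1. We will confirm BRCA2 depletion in each replicate and code all images so that scorers cannot identify the treatment.

2. We will classify a fork as reversed when it has a fourth arm joined at a clear four-way junction. Reversal frequency will be the number of reversed forks divided by all scorable forks in that sample. The same rules for excluding tangled or ambiguous molecules will apply throughout.

3. We will measure IdU tracts on two-color fibers and take the median for each sample. Percent shortening will be 100 × (1 − treated median / drug-free median), using the control with the same siRNA.

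4. Within each replicate, we will calculate the effect of BRCA2 depletion on reversal and tract length. We will then calculate the change produced by mirin under each siRNA and test whether it is larger in depleted cells. Confidence intervals will use independent experiments as the unit of replication.

5. If depletion lowers reversal and shortens tracts, and mirin restores both, we will conclude that the results support formation of reversed forks followed by MRE11-dependent degradation. Partial recovery will be reported as partial, since inhibition may be incomplete and other nucleases may contribute. If neither measure recovers, we will check that the inhibitor was active before interpreting the result.

The final figure will show reversal frequencies beside tract lengths, with each replicate plotted separately. The existing samples cover the comparisons needed for this question.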